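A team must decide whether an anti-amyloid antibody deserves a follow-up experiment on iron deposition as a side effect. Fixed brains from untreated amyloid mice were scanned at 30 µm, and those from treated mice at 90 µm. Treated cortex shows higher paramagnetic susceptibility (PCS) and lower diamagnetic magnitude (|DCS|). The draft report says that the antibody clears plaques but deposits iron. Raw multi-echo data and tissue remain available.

**Question 1. Larger voxels mix opposing sources, so shouldn't they lower both components and make the iron finding conservative?**

No. When this kind of cortex is coarsened from 30 to 90 µm, DECOMPOSE-QSM returns lower |DCS| but higher PCS. An inactive antibody could therefore produce both of the report's findings.

**Question 2. Which reanalysis would make the groups comparable?**

Crop the untreated brains' k-space to 90 µm, preserving the field of view. Repeat unwrapping, background removal, inversion of each echo and decomposition, using the same physical kernel sizes for both groups. Then compare PCS, |DCS| and |DCS|/(|DCS|+PCS) in corresponding cortex, excluding vessels. Blurring the existing maps is insufficient because it skips the bias introduced during reconstruction.

**Question 3. What would justify the follow-up?**

The PCS excess should persist at equal voxel size and be supported by ferritin staining, since PCS is not specific to iron. The resolution effect has a narrow evidence base and no universal correction factor, so the team should estimate it by comparing each untreated brain with its own coarsened version.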